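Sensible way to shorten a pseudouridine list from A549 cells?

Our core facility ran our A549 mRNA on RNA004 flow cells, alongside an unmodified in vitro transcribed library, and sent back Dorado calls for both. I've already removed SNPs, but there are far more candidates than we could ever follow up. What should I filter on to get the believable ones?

Most people first require U-to-C mismatches, but RNA004 largely removes those, so you'd lose even fully modified sites. Don't count Cs as modified either, as they may be mismapped.

Instead, take sites with at least 20 reference-matching reads classified as modified or canonical. From Dorado's modified fraction, subtract the false-positive rate for the same centred 9-mer in your identically processed control. Keep those reaching 20%, and reserve high confidence for independently supported sites.

Results vary across labs, so check your favourites with matched modified and unmodified oligos.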